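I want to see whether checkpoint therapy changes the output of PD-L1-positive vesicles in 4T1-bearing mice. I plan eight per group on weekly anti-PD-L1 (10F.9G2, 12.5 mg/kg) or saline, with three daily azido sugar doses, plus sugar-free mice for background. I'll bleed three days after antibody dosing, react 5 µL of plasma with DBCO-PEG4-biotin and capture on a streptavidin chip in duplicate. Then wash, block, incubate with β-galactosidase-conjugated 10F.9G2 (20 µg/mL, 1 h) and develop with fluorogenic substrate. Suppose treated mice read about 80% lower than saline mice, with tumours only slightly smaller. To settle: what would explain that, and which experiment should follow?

The obvious reading is that treatment cuts PD-L1-positive vesicle output by about 80%, far more than tumour shrinkage explains.

However, the drug and detection antibody are the same clone. Each mouse receives roughly 250 µg, which should leave roughly tens of µg/mL in plasma after three days, ample to occupy vesicle PD-L1. Those vesicles will still be captured through biotin, but their epitopes will be blocked. Washing removes free drug, while much of the bound drug will stay through a one-hour detection step. Only treated mice suffer this loss, and sugar-free controls cannot reveal it.

Next, split plasma from labelled saline mice, preincubate with unlabelled 10F.9G2 across the expected plasma concentrations or with isotype control, and run the assay. A comparable drop would show that masking alone is sufficient. Then remeasure both groups with a PD-L1 antibody verified not to compete with 10F.9G2, using the spiked samples to confirm that its signal is unaffected.

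Epitope masking is the leading explanation, and the 80% drop cannot be reported as reduced output.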